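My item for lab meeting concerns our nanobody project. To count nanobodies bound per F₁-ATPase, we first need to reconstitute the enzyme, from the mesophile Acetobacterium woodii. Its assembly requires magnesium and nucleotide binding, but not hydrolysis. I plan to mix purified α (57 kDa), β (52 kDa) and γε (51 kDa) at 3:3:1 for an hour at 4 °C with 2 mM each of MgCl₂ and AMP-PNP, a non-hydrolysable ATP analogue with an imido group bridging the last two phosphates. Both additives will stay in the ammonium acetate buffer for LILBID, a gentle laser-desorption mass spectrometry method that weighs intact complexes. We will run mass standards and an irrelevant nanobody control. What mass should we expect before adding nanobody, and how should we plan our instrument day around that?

Three α, three β and one γε add up to 378 kDa. Up to six magnesium-bound nucleotides add about 3 kDa, giving roughly 381 kDa before adducts. But will this mixture make that particle?

Not needing hydrolysis does not mean that any analogue will substitute for ATP. The imido group changes hydrogen bonding and phosphate geometry, and I know from F₁ structure generally that the nucleotides sit at subunit interfaces. AMP-PNP binds assembled F₁ well, yet it could support αβ pairing without building a ring that survives desorption. Labs have had mixed results on whether it supports full assembly. Many mesophilic F₁ enzymes also dissociate in the cold, although nucleotide can protect them. That is background knowledge, and only a risk for this enzyme. Either problem could leave mostly αβ near 109 kDa and free subunits, and your single preparation would not tell us why. Nucleotide loss during buffer exchange drops out, because both additives stay in.

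Would a peak near 381 kDa prove success? Since β and γε differ by only 1 kDa, α₃β₄ would weigh 379 kDa against the correct 378, which broad LILBID peaks are unlikely to separate. A ring with a stray β attached is much less plausible than proper F₁, but it could distort a nanobody count. Standards only check the mass scale, and the irrelevant nanobody only checks nanobody sticking. Leaving out γε would discriminate, because the real complex must then disappear.

I am sure of the arithmetic, but would not stake the day on this recipe giving mainly intact enzyme. I would open with a short assembly comparison, using AMP-PNP or ATP, each with magnesium, at 4 °C or room temperature, measured at gentle laser settings. Then repeat the best condition without γε, which should leave nothing substantial above the roughly 330 kDa ring.

Expect about 381 kDa for complete F₁, give the morning to finding a preparation with a strong γε-dependent peak there, and spend nanobody in the afternoon only on that preparation.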